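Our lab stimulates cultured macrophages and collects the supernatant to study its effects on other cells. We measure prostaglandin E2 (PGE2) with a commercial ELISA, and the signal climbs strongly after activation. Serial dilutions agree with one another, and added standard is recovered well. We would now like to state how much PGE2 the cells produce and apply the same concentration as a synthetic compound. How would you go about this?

Most people would copy the ELISA value into their dosing calculation, but that value can be notably too high. Stimulated macrophages also secrete PGD2, thromboxane and other cyclooxygenase products, and antibody recognition of these is the likely, though unproven, reason. Such lipids can dilute in parallel and leave recovery untouched, so your checks do not rule them out.

I would base the dose on isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS).

At harvest, remove the cells, split each supernatant between two tubes and snap-freeze both at once. One is for ELISA. To the other, add an exactly known amount of PGE2-d4, around 2–3 ng per mL. This deuterated standard must go in before extraction to track losses. Process plain medium and known PGE2 spikes in the same way.

Perform three extractions, using acidified isopropanol with hexane, then hexane, then chloroform with methanol. Combine the organic phases, evaporate them, and take up the residue in 100 µL methanol.

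Inject onto a C18 column and record the negative-mode transitions m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. The first also detects PGD2, so verify separate retention times with authentic standards. Require a signal-to-noise ratio of five or more and seven or more points per peak.

Use calibrators from the same run to turn the PGE2/PGE2-d4 area ratio into nanograms, and divide by the volume of supernatant extracted. That is your dose, with each ng/mL corresponding to 2.84 nM.

Reports of overestimation are mixed, so test your own kit by dividing each ELISA result by its LC-MS/MS partner. A ratio close to one is reassuring, but no ratio carries over to other cells or treatments.

If no facility can help, describe your measurement as immunoreactive prostaglandins, a probable ceiling for PGE2. Test threefold dilutions spanning a hundredfold range below it, and claim no exact match.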